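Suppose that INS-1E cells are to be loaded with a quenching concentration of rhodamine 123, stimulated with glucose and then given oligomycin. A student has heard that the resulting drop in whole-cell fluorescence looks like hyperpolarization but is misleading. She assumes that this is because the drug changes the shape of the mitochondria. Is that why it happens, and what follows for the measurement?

The drop occurs because the mitochondria themselves grow dimmer. The conventional interpretation takes their fluorescence to be held constant by quenching, and so attributes any loss of signal to dye leaving the cytosol. Yet nuclear fluorescence, which follows cytosolic dye, stays level. The apparent overall hyperpolarization is false.

Why they dim is unsettled. A structural change might strengthen quenching, as the student supposes, or some mitochondria might depolarize and pass their dye to others, where it is quenched. A level nuclear signal therefore does not show that each mitochondrion has kept its potential.

The procedure is the same in either case. Image finely enough to distinguish nuclei from mitochondria, and follow the mitochondrial signal separately, for instance by spatial high-pass filtering, to expose the dimming. On a maximum projection of the mitochondrial time series, outline nuclear areas that mitochondria never visit. Measure them in unfiltered, background-subtracted frames, and confirm that glucose lowers their signal and a final FCCP addition raises it. If this fails, change to calibrated, nonquenching TMRM. If it holds, take the oligomycin response from those nuclear areas.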